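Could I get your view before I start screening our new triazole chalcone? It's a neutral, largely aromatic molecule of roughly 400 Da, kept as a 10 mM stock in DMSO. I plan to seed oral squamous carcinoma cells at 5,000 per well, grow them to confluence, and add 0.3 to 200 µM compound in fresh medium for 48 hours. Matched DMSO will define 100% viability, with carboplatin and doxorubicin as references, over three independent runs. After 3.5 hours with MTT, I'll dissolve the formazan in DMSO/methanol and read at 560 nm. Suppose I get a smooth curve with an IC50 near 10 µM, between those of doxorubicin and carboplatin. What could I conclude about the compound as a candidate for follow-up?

If this hit later fell apart despite good controls, I would look first at what happens when the stock meets the medium. A flat, neutral chalcone may precipitate well below 200 µM, and neither DMSO nor the reference drugs would reveal that. Crystals can injure cells or add absorbance, so the highest doses are suspect. To overturn your IC50, though, the trouble would have to start at or below 10 µM. That is possible but less likely, especially in serum-containing medium, and limited solubility more often gives a plateau than a smooth, complete curve. Inspecting the wells for crystals is enough at this stage.

Next I would consider the readout, since MTT measures reducing activity. Chalcones can react with cellular thiols and disturb metabolism before cells die. After 48 hours, however, a large signal loss probably reflects real injury or fewer cells. Direct MTT reduction would make the compound look weaker, and a typical chalcone absorbs little at 560 nm, so neither readily creates a false hit.

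Finally, confluent cultures divide less, which can blunt antiproliferative drugs, including your references. This could shift IC50 values severalfold and hide a purely cytostatic effect, but it is unlikely to invent activity.

I would therefore take the result as real, moderate cytotoxic activity, with an IC50 near 10 µM in confluent cultures, and as reasonable grounds for follow-up. Falling between doxorubicin and carboplatin says little about therapeutic promise, because that interval is very wide and carboplatin is weak in short assays. The most useful next step is to test normal oral keratinocytes or fibroblasts under matched conditions, since you have no evidence of selectivity yet, and to confirm the effect by counting live cells.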